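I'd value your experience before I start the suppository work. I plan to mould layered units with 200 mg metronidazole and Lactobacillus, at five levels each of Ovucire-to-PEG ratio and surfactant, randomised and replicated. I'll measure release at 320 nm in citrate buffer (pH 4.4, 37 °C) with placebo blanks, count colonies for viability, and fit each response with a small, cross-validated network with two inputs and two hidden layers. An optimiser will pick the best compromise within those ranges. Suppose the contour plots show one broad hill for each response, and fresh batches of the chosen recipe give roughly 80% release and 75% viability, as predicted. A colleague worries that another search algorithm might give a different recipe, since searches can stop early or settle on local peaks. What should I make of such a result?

My worry about the search algorithm only matters if the fitted surface gives a search somewhere to get stuck. That would take separate peaks, a narrow twisting ridge, or so many dimensions that much of the space goes unexplored. You have two inputs within fixed ranges, so the contour plots show the whole space, and each response has one broad hill. With the same weighting of release and viability, the best compromise should lie in the region between those two summits, and any sensible search should reach it.

Could one stop early? On a gently rounded top, two algorithms might finish at slightly different Ovucire-to-PEG ratios or surfactant levels. But that happens because the predicted performance barely changes there, so the difference would probably be smaller than your variation between batches. A search that had stopped well down the slope would be obvious as soon as you marked its recipe on the plots.

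Then there are the fresh batches. The plots show that the model has no better peak hiding elsewhere, and the batches show that its prediction holds for real suppositories at the point you chose.

So I'd drop my objection, since another algorithm should give practically the same recipe. You have a confirmed best compromise within the ranges tested, delivering roughly 80% metronidazole release and 75% Lactobacillus viability, and you can take that formulation forward.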